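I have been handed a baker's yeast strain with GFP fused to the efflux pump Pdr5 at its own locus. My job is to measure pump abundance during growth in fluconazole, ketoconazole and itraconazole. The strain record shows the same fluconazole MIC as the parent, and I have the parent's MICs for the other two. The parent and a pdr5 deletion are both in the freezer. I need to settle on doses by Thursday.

Only fluconazole was checked in the fusion. A tag can spare resistance to one drug yet cut it eightfold for a close analogue, so doses borrowed from the parent might stop growth. I will measure MICs for parent, fusion and deletion side by side on all three azoles. Parent divided by fusion gives the loss, and fusion divided by deletion gives the protection retained. I can accept some loss in an expression reporter if it stays well above the deletion on every azole. My doses will then be fractions of the fusion's own MICs.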